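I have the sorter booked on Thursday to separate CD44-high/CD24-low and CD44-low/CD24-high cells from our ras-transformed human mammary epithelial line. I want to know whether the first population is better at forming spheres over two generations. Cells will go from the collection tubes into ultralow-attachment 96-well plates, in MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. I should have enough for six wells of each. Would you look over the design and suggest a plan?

Your design suits the question, so go ahead. This medium causes trouble when sorted cells are expanded on adherent plastic. There, the stem-like fraction gives rise to CD24-high epithelial cells within two weeks and the other fraction is lost, so supplemented medium with 10% serum is the better choice for building up numbers. Your cells go directly into ultralow-attachment wells, where survival and growth in suspension are exactly what you want to measure.

1. Collect each population at better than 99.5% purity and check viability, so that sorting damage is not mistaken for poor sphere formation.
2. Plate 5,000 live single cells per well in the medium you describe.
3. Count spheres after seven days, applying one size threshold throughout.
4. Dissociate them, replate at matched density where numbers allow, and count again a week later.

Expect the CD44-high/CD24-low cells to form spheres again and the others to make only tiny aggregates. Laboratories do not all find the same pattern, so confirm yours with an independent sort.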